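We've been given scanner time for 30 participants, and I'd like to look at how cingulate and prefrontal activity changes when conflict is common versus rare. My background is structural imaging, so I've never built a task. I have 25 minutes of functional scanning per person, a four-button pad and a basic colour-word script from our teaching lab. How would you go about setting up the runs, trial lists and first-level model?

I'd use four six-minute runs, each with one mostly congruent and one mostly incongruent block, counterbalancing their order.

- Split four colours into two pairs that never mix. One pair sets the conflict rate, while the other stays 50% congruent, so you can separate control from learned word-response associations. Counterbalance the pairs across people.
- Give each block 48 trials, with 32 from the biased pair (28 congruent and 4 incongruent, or the reverse) and 16 from the balanced pair. Start with a few biased trials.
- Show words for 1 second, jitter onsets 2 to 5 seconds apart (mean 3), and put 20 seconds of fixation before, between and after blocks. Use a TR of 1 to 2 seconds and log onsets from the scanner trigger.
- Model events by congruency, block type and pair, adding errors, motion and a reaction time regressor, since cingulate activity rises with time on task.

Your main contrast is incongruent minus congruent, compared between block types, for the balanced pair. With only 32 trials per cell, use predefined cingulate and lateral prefrontal regions. If sustained activity matters more, use shorter blocks with block regressors, because a standard 128-second filter would remove much of that signal here.

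Pilot the task behaviourally first, and train the button mapping before people enter the scanner.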